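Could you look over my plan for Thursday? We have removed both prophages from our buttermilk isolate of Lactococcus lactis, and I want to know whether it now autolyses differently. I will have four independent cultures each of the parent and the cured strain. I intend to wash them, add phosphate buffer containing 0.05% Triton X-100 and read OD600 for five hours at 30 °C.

That run could tell you "no difference" when there is one, because Triton can override effects that depend on the membrane. Plain buffer at 30 °C often lyses too few cells to help.

Divide every suspension four ways: 30 or 37 °C, with or without Triton. Make 37 °C without detergent a primary comparison. Read every 15 minutes, calculate 100 × (1 − ODt/OD0) after subtracting blanks, and weigh each condition's strain gap against the spread among cultures. Support comes from a single background, so keep all four to see how yours behaves.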